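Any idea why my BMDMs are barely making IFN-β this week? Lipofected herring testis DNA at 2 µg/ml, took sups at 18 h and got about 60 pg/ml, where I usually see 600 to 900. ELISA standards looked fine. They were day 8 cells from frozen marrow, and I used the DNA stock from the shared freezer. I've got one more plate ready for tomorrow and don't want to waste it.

My best bet is the shared DNA stock, with the transfection step a close second. Good standards make the ELISA an unlikely culprit, and day 8 cells from frozen marrow normally respond well.

1. The DNA may be degraded or more dilute than labelled. cGAS responds poorly to short or denatured DNA, so use a fresh or previously proven aliquot. Today, run about 300 ng of the shared stock on a 1% agarose gel and measure it with a dsDNA dye, since A260 misses degradation. You want plenty of material above 1 kb.

2. Delivery may have failed because the lipid was old, had been frozen, or met serum during complexing. Use a tube that is working for someone else. For Lipofectamine 2000, use 2 to 3 µl per µg DNA in Opti-MEM and allow 15 to 20 minutes for complexes to form.

3. This batch of cells may be weak, especially if the M-CSF, L929 medium or serum changed. Check that they are adherent and at their usual density, and look for death after transfection.

Tomorrow, run these in duplicate or triplicate, and put any real samples on the fresh DNA and proven lipid:

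1. Use lipid alone as the baseline.
2. Compare shared and fresh DNA at 2 µg/ml with your current lipid.
3. Test fresh DNA with the proven lipid.
4. Add DMXAA at 25 to 50 µg/ml without lipid, which activates mouse STING directly.

If fresh DNA rescues the response, replace the stock. If only the proven lipid does, replace the reagent. If only DMXAA works, suspect delivery or cGAS, and if everything is weak, thaw another marrow vial and test for mycoplasma.

If you have no fresh herring DNA, an endotoxin-free plasmid prep is a good substitute. Harvest at 18 h for comparison, include an old positive supernatant on the ELISA, and freeze the cells in lysis buffer so Ifnb1 and ISG qPCR remain an option.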